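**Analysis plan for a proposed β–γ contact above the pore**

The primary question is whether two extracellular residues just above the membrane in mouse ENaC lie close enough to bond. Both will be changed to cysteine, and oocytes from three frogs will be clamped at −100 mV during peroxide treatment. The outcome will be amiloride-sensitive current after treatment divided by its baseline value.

Both single mutants will undergo peroxide and DTT alongside wild type and the double mutant. In oocytes, a lone engineered cysteine can add DTT-resistant peroxide inhibition to ENaC, so a ratio below wild type's will not itself count as linking.

Treatment will be 0.045% peroxide for 3 minutes, a 1-minute wash and fresh 10 mM DTT for 2 minutes. Excess DTT-resistant loss in either single mutant will trigger repetition of all four constructs in fresh oocytes, starting with 1 µM copper sulfate for 40 seconds, a wash and 1 minute of DTT. We will score linking only when inhibition requires both cysteines, outlasts washout and reverses with DTT.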